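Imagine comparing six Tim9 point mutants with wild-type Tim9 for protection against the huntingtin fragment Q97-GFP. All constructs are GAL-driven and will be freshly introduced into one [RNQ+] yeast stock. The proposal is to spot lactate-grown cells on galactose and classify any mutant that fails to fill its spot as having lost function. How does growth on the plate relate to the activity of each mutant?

A quick reading would classify active mutants as dead, and wild-type Tim9 along with them. The right procedure follows from how each kind of culture grows.

1. An active suppressor co-induced with Q97 gives only scattered colonies when plated from lactate. An inactive construct also fails to fill its spot. An unfilled spot therefore cannot distinguish them.
2. Scattered colonies appear only with certain genes. Their number is therefore informative when compared with empty vector at equal density and dilution.
3. After overnight galactose preculture, active Tim9 gives uniform growth and inactive candidates still fail. This is the condition that separates the two classes clearly.
4. A growth difference can be assigned to the construct only if handling is identical. The vector therefore needs the same preculture.

None of this depends on knowing why preculture helps, which remains an open question.

So shift the mutants, wild-type Tim9, Hsp104 and vector from lactate into 2% galactose overnight. Match densities and spot tenfold dilutions on galactose and glucose. Count a mutant as protective if it outgrows the vector, then confirm it in new transformants that still express Q97.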